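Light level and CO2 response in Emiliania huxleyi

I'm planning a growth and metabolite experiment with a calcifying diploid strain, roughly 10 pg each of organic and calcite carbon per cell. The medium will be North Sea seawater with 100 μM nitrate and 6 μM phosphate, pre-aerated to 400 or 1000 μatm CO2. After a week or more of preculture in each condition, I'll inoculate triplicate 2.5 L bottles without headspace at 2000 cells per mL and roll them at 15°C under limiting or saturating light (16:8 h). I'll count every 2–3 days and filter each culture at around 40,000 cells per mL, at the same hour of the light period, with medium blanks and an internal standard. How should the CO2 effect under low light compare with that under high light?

With sealed bottles, the first thing I'd check is whether the cells shift their own carbonate chemistry. At harvest, 40,000 cells per mL at 20 pg each hold 0.8 mg of carbon per litre, or about 67 µmol/L. That is only around 3% of the roughly 2,100 µmol/L of dissolved inorganic carbon. Half goes into calcite, removing about 67 µmol/L of alkalinity, which offsets much of the fall in CO2. I'd estimate a pCO2 drop of roughly 10% by the end, and less for most of the run, against a 2.5-fold treatment difference. You would need several times your harvest density to blur that contrast seriously. Harvesting at equal density also keeps the drift similar at both light levels.

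Nutrient limitation could also mimic a treatment effect, but this biomass needs only roughly 5 µM nitrate and 0.3 µM phosphate, about a twentieth of your supply. The cells should still be growing exponentially after their four or so doublings.

Your design should therefore give a fair comparison, and I'd expect the proportional CO2 effect to be larger under low light. Extra CO2 lowers the cost of acquiring carbon, which matters most when energy is scarce, and light-limited cells have less to spare for maintaining calcification at lower pH. At 1000 µatm, look for more organic carbon per cell, similar or less calcite, and a lower calcite-to-organic ratio, with growth rate unchanged or slightly reduced. Saturating light should give faster growth and dampen those shifts, though their size, and the responses of individual metabolites, will depend on your strain.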